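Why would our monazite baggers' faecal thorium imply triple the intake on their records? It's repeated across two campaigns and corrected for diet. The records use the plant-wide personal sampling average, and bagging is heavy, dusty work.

Most likely the baggers really do take in more than their records show. A plant-wide average dilutes the dustiest job with cleaner ones, and a threefold difference is quite plausible. With two campaigns agreeing and diet accounted for, I'd suspect the records first, though several effects could be adding together.

1. The average doesn't represent bagging. Pull out the baggers' own personal results and recalculate using their arithmetic mean and actual hours. If there are too few, collect six to ten full-shift inhalable samples, including bag changes and cleanup. Sample the most exposed repeatedly, since colleagues can differ twofold.

2. They breathe more air than assumed. The standard 1.2 m³/h represents light work, whereas the ICRP heavy work value is about 1.7 m³/h. That adds about 40 percent, so the air concentration would only need to be roughly double the average to explain the rest.

3. The air samples read low. Seven-hole heads can miss half or more of coarse dust, and heavily loaded filters absorb their own alpha particles. Measure particle size, use an inhalable sampler validated for it, and weigh filters to correct for self-absorption.

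4. Some thorium is swallowed directly, from hands or as very coarse dust. Nearly all of it reaches the faeces but gives far less dose than thorium retained in the lungs. Wipe test hands and eating areas. Better washing and separate eating arrangements address the hand route.

5. The faecal calculation assumes the wrong timing. Excretion is dominated by the previous few days' intake, so samples taken after heavy bagging can overstate the annual figure. Use complete 72-hour collections and model the actual shift pattern.

The quickest test is the recalculation in the first two points. If that closes the gap, you have your explanation. Otherwise, pair personal sampling with faecal collections, then collect again after at least ten days away. Recently swallowed material will have cleared, leaving mainly slow clearance from the lungs.

Check long-serving baggers with repeated 24-hour urine samples by ICP-MS, plus lung counting or thoron in breath, provided the expected signals exceed detection limits and background. Urine estimates depend heavily on assumed solubility, so use both approaches where feasible, and compare with air estimates for the same years.

Meanwhile, make the baggers their own exposure group, have their past doses reviewed individually rather than simply tripled, and improve enclosure, extraction and respiratory protection at the bagging point.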